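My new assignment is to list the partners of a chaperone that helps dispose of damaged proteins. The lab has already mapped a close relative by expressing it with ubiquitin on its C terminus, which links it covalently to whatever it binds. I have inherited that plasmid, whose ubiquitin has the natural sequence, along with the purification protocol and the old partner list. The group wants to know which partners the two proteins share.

Dropping my gene into the old plasmid is tempting, but the relative's success tells me little. Wild-type ubiquitin can leave one paralog unaffected and cost another nearly every hit. The likely route is chain growth from lysine 48, followed by destruction of the trapped complexes, and my bait's job in disposal makes it a particular suspect.

So I need K48R ubiquitin from the start. I also need to rebuild and rerun the relative, since using its old list would confound the bait with the ubiquitin variant.

Each bait gets a twin missing ubiquitin's two terminal glycines, and I will include ubiquitin alone to exclude its hits. Once blots show ladders for the active baits and none for their twins, I will run about twelve denaturing isolations of each. I will divide mean bait-normalized active intensity by the twin's mean, test by permutation and hold false discoveries to 5%.

My bait might tolerate wild-type ubiquitin, and the mechanism remains unproven. Still, recloning is cheap beside an empty screen, and proximity biotinylation can check my list independently.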